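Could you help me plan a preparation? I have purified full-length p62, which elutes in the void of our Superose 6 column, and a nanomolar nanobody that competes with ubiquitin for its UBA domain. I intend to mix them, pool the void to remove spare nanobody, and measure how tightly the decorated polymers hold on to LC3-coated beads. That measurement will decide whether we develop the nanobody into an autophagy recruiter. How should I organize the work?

Your pool is defined by where p62 runs without nanobody. A UBA nanobody can break up p62 oligomers even though the polymerizing PB1 domain is intact. The void could then contain only an unrepresentative remnant, while most of the complex goes to waste. The evidence comes from one nanobody, so check yours first.

Run wild-type p62, the assembly-defective K7A/D69A mutant and nanobody separately. Titrate nanobody into fixed p62 until it exceeds the subunits, with free nanobody well above the dissociation constant. Collect everything through the free-nanobody peak, looking hardest at and just before the mutant's position. Confirm on gels that any p62 leaving the void reappears at full length, and count large particles by negative-stain electron microscopy.

Then pool the complex where it actually elutes, and compare its bead binding with that of wild type and mutant at equal subunit concentrations. Disassembly should weaken retention because fewer LC3-interacting motifs act together. A disruptive recruiter may still clear densely clustered cargo, but for soluble cargo you should seek one that preserves oligomers.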